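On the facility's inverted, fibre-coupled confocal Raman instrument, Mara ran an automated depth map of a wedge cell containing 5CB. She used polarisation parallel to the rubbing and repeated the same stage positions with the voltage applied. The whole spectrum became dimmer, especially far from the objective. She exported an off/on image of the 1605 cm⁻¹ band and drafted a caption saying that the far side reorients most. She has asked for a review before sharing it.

The dimming of the whole spectrum is the clue. Switching changes the refractive index, so identical stage positions no longer give identical focal volumes. This depth-dependent loss could account for most of the image's contrast.

Mara should remake each pixel as R = (S_off/N_off)/(S_on/N_on), where S is the 1605 cm⁻¹ intensity and N is 5CB's polarisation-insensitive 625 cm⁻¹ intensity. She should verify on an aligned, untwisted cell that rotating the polarisation leaves N unchanged. Her caption is supported only if the contrast outlasts this correction and exceeds the propagated noise.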